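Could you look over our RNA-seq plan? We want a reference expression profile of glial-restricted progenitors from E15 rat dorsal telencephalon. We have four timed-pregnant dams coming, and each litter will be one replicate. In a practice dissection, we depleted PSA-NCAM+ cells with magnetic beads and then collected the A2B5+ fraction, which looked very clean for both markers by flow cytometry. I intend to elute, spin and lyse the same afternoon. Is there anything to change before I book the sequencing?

Lysing that afternoon would give you a largely neuronal profile labelled as glial. In this tissue, roughly four in five A2B5+/PSA-NCAM− cells are postmitotic neurons. Your flow check counts them as the desired population, and another column would keep them too.

Add a week of selective culture, since the neurons attach weakly and survive poorly in progenitor medium.

1. Stain some fresh eluate for βIII-tubulin. Multiply total cells by the negative fraction to estimate progenitor yield.
2. Plate the rest on fibronectin/laminin at 37°C in serum-free DMEM/F12 with N2-type supplements and 10 ng/mL bFGF. Do not swap in PDGF-AA, which keeps neurons and loses progenitors.
3. Grow for about seven days, passaging twice and discarding unattached cells.
4. Stain a sister well, aiming for no βIII-tubulin+ cells among 300. Consider another passage if any remain.
5. Rinse and lyse all four replicates at matching times and passages, reserving cells to confirm that they differentiate into glia only.

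Call the reference culture-expanded, because nobody should assume its transcriptome matches the embryo's without testing that.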